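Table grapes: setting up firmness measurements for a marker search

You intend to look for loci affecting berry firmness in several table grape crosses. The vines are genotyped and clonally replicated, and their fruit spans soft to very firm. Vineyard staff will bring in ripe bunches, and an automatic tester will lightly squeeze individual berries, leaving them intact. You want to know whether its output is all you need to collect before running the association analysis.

Possible fault: A tester can separate genotypes and agree with human judgement while giving a weak trait for mapping. In strawberry families with a broad firmness range, trained assessors' scores reveal associated markers that compression readings miss. It isn't established whether grapes behave likewise, so check while you still have fruit.

Cause: The reason for the gap in strawberry is unknown. Changing the settings or squeezing more berries is not an established fix.

Check: Collect hand scores on the very berries you test.

1. Train staff to rate skin from fragile to strong and flesh from soft to firm, each on an agreed nine-point scale. Make sure the scales are usable on your grapes.
2. Take ripe berries from all replicates. The strawberry routine uses three per plant in five replicate plantings, which may not transfer directly to vines.
3. Run the tester before any scoring, and finish both on the harvest day. Note the date and scorer.
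4. Give each trait its own mixed model, with likelihood ratio tests of date, scorer and block. Retain adjusted genotype means, weighted by replication.
5. Compute H² = Vg/(Vg + Ve/r) for each trait. This is broad-sense heritability, with Vg and Ve the genotypic and residual variances and r the number of replicates.
6. Withhold a random 20% of genotypes, predict them from a genomic model fitted to the other 80%, and correlate the predictions with their means. Average over 100 splits to obtain predictive ability.

Action: Decide from steps 5 and 6, however well the methods agree with each other. Hand scoring does not guarantee associations, and if both methods are poor, inspect your replication and the firmness range of the crosses. If the tester matches the scores on both statistics, use it as the primary trait. Otherwise, map skin and flesh scores first and keep the readings secondary.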